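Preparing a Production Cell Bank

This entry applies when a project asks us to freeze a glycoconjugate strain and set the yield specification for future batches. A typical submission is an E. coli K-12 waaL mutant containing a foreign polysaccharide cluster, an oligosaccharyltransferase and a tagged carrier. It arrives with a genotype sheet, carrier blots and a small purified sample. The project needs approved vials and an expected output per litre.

1. Read the genotype for remaining O-antigen genes. A waaL deletion leaves them in place, and they sometimes suppress glycosylation severely. Banking immediately could lock in a poor producer.

2. Determine conversion as G/(G+U), using background-corrected ladder (G) and unmodified carrier (U) signals from an unsaturated blot. Include glycan-specific serum and a transferase-free control to exclude unrelated bands. If conversion is high, skip to step 6, because some systems need no further deletion.

3. Immunostain a ligase-positive host carrying the cluster, since failed synthesis needs a different repair.

4. Try deleting wbbH through wbbL by Lambda Red, then excise the marker. Preserve wecA and anything else the foreign pathway uses, or production may fall.

5. Compare both hosts with identical plasmids and induction, because evidence for the benefit covers few systems. If conversion stays low, examine glycan supply and expression balance.

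6. Measure purified conjugate sugar per litre, as lower carrier expression alone can inflate conversion. Bank the best producer and set the specification from its own pilot batches.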